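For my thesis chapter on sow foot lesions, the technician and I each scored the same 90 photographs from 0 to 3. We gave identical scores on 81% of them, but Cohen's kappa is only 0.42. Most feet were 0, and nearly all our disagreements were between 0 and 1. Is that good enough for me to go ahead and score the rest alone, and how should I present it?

Probably yes, after a short recalibration. Kappa is held down when most feet score 0, because chance agreement is high (about 67% here). Still, the boundary between 0 and 1 is uncertain, which matters if your outcome is lesion presence.

Review the disagreements together, agree a written rule with reference photographs, and independently score 30 to 50 fresh images. Then carry on alone, blind to group, and rescore about 10% a few weeks later to check your own repeatability.

Present the four by four cross-tabulation, percentage agreement, and both unweighted and linearly weighted kappa with 95% confidence intervals, since weighting credits near misses. Report both rounds. If 0 and 1 remain hard to separate, analyse 0 to 1 against 2 to 3, provided you have enough higher scores.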